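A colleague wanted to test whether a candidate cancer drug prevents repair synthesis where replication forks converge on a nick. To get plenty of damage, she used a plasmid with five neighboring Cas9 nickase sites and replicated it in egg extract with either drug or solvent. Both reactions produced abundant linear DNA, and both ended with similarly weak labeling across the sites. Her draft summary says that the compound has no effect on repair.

The summary is premature, because the solvent reaction may contain no completed repair to inhibit. Five adjacent nickase sites can reduce completion to undetectable levels, so active and inactive compounds would look alike. Obstruction by bound Cas9 is plausible, though not established.

Her question does not require Cas9. She should build a 23 bp repeat array of six tet operators separated by five Nb.BsmI sites on one strand, nick it, and remove the enzyme by gel purification. She should then bind Tet repressor for an hour and supplement the extract with it. This keeps the nicks open, giving nearly complete collapse while permitting repair. Reactions lacking repressor supply the no-collapse reference.

For each treatment, early linear and circular monomers give collapse as f = 2L/(L + C). After phenol–chloroform purification at two hours, she should digest and normalize the array fragment to a control fragment and the matching reference. Slightly shorter bands count, because repair often deletes repeats. Only once the solvent signal clearly exceeds 1 − f/2, corrected for replication efficiency, can she judge the drug.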